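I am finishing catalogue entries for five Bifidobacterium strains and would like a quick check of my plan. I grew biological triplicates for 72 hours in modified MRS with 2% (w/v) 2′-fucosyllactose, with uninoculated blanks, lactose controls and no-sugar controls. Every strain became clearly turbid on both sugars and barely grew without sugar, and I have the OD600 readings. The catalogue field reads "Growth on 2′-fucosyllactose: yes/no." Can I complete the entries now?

Yes, your existing measurements are enough. The choice of 2% becomes a concern when final OD is used to rank strains or call them weak or moderate, because yield can be higher at a lower sugar concentration. Your catalogue asks only whether growth occurs, and all five strains clearly outgrew their no-sugar controls. A higher yield at another concentration would leave every answer unchanged, so there is no need for a concentration series.

Finish the analysis in the usual way. Subtract the matching uninoculated blank from each reading, then compare each strain on 2′-fucosyllactose with the same strain without sugar. Check that the difference appears in all three biological replicates and that the blanks stayed clear. The lactose cultures show that your inocula were viable and the medium supported growth, while the no-sugar cultures account for growth on other ingredients.

Then enter "yes" for each strain. Keep the readings in your supporting record, together with the medium, the 2% concentration and the 72-hour incubation, so that someone else can repeat the test.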